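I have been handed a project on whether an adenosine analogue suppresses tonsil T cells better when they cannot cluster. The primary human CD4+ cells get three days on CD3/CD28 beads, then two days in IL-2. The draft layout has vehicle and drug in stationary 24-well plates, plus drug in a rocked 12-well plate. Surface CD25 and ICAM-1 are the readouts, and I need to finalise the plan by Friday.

What would rocked cells look like without any drug? I should expect them to be dimmer for both markers. Gentle agitation can lower CD25 and ICAM-1 on cells that are already activated, and supplying IL-2 does not guarantee protection. The draft would count that drop as extra suppression.

Above all, then, I need a rocked vehicle arm. I will divide each donor's activated cells among four arms, in one plate format at equal volume and density, because wider wells can also reduce contact.

I will stain at the split and at 48 hours, taking median intensity over all live single cells. Percent positive could miss dimming. First comes log2(rocked vehicle/stationary vehicle), which I predict will be negative. Then I will compare log2(drug/vehicle) between rocked and stationary plates within each donor.

The evidence is thin, labs disagree, and tonsil cells may behave differently, so a pilot will check the shift, clustering and viability. Before crediting any extra suppression to lost contact, I will try reproducing it with LFA-1 blockade in stationary wells.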